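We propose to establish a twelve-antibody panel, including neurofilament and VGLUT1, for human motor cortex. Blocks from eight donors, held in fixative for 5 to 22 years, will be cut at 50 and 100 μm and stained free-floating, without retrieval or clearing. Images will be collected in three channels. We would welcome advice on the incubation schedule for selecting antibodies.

The selection will judge reagents by what they do inside a thick, tightly knit material. Wherever entry is slow, a target that has not been reached looks the same as one that is missing. Spectroscopists see this with fungal walls: a signal-boosting radical can do nothing until the sample is ground in it, probably because soaking never brings it close enough.

Your equivalent of the wall is cortex cross-linked for years. Some antibodies label it only faintly or superficially even after 72 hours, probably through slow diffusion or depletion. A single incubation would therefore shrink your panel needlessly, with the rejections put down to epitope loss.

Please specify that weak antibodies will be replenished before being rejected, as this often recovers them. Pretreat sections with ultraviolet light for 18–24 hours so that autofluorescence hides less. Use fresh primary at 1:200–1:250 for each 72-hour round at 4 °C, starting with two rounds at 50 μm and three at 100 μm. The thicker sections also need a second two-hour round of secondary. Support for this schedule is mainly qualitative, so allow about eleven days and verify each antibody through the full depth.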